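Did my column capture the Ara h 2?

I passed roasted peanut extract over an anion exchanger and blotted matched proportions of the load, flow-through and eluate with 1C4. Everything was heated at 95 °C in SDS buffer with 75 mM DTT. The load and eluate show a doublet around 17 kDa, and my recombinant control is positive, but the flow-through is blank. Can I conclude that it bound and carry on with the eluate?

Yes, you can. A blank 1C4 lane is misleading when natural Ara h 2 from roasted peanuts is run unreduced, because the antibody can miss it while still picking up a recombinant control. Your samples all contained DTT, and the doublet in your load shows that the natural protein is detectable under those conditions. The ordinary interpretation therefore stands: any Ara h 2 in the flow-through is below the blot's detection limit, and the column bound and released your protein. Take the eluate on to your next step.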